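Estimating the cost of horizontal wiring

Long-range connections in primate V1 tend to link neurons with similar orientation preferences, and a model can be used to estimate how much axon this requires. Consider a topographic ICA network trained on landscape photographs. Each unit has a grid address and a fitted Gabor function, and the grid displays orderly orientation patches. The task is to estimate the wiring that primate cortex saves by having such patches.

A saving calculated straight from grid distances would be credited to a cortical layout that the model probably lacks. The grid represents cortex only if it maps visual space smoothly, and topographic ICA does so only locally. Units viewing the same point may lie in distant patches with unrelated orientations. Begin by positioning each unit at its fitted receptive-field center, coloring it by orientation without smoothing, and testing for clustering against shuffled orientations. The patches usually dissolve. Unless they persist, base the wiring estimate on a smoothly retinotopic model instead.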